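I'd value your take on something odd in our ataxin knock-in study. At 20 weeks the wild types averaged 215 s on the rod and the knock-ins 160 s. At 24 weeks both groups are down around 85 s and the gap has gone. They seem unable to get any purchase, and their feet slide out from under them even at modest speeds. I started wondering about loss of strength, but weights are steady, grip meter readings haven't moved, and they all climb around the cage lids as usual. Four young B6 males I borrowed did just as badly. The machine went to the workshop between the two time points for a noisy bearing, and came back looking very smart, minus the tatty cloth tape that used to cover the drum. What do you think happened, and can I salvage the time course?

The missing tape is almost certainly your problem. It gave the mice traction, and on the bare drum everyone slips at about the same speed, before coordination becomes limiting. That explains the lost genotype gap and your young B6 males. Grease or polish from the workshop could be contributing.

Wash the drum with detergent, rinse, wipe with 70% ethanol if the material allows, and retest the borrowed males once it is dry. If they recover, residue was responsible. Then tape one lane and compare it with a bare one using the same mice. Time the rotations too, in case the repair disturbed the speed calibration.

Assuming tape restores performance, cover every lane with the closest match to the original, keeping the same thickness and avoiding ridges they can cling to. Ask the workshop whether any of the old tape survives. Give your cohort a short refresher session and retest the next day, recording their actual age.

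The time course is salvageable. Everything through 20 weeks stands, but exclude the bare drum session and report why. Don't rescale it, because no correction can recover a difference hidden by a floor effect. New tape won't grip quite like worn tape, so mark the change on your plot and emphasize the genotype difference within each session. If the wild types don't return to roughly their old level, analyze the later sessions separately and add beam walking as an independent measure.

Keep a spare roll of whichever tape works, and label the machine so that nobody tidies it up again.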